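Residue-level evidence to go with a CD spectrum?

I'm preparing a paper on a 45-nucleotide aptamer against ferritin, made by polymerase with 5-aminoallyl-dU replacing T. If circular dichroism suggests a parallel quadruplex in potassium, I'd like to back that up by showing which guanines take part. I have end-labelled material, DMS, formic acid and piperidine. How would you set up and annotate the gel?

The footprint will do this job, provided you expect bands at your modified positions. Enzymatically made aptamer DNA is cleaved at aminoallyl-dU in both formic acid/piperidine and DMS/piperidine reactions. If you read those positions as thymine gaps, you could misnumber the tracts or report an exposed guanine that appears to conflict with your CD model.

Fold samples in 50 mM KCl and 50 mM LiCl. Give each 20 μl sample 2 μl of 10% DMS for 2 minutes at room temperature, then quench, precipitate and treat with 1 M piperidine at 90 °C for 30 minutes. Run a formic acid ladder of the same modified aptamer alongside.

Annotation matters most. Use your sequence to label the ladder with A, G and aminoallyl-dU, and the DMS lanes with G and aminoallyl-dU. A band's presence in both cannot tell you it is G. It is unsettled whether all modified sites yield bands, so don't stretch the numbering to fill them.

In the figure, give aminoallyl-dU its own symbol and base the quadruplex claim on potassium-protected guanines.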